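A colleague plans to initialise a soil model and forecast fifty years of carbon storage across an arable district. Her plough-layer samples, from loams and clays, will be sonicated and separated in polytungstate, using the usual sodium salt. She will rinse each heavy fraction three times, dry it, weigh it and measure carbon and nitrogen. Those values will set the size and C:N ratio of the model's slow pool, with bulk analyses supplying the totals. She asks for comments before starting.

Water that takes salt out of a heavy fraction takes carbon too. Three rinses typically cost a topsoil about a tenth of its total organic carbon, with some losing almost nothing and others a fifth. Her slow pools would start too small by varying amounts, and the model could forecast gains that merely refill what was poured away.

She should analyse the polytungstate powder for carbon and nitrogen and ask whether the analyser can handle it. After drawing off the liquid, she should dry, weigh and homogenise each heavy fraction with its residue. The model input is carbon concentration times that salt-inclusive mass, divided by starting dry soil mass. Summing all fractions against bulk carbon will show the remaining shortfall.

The C:N ratio needs further care. Some polytungstate contains nitrogen, which would make the ratio too low. If hers does, a low-nitrogen grade is worth trying, but nitrogen recovery needs its own check even with clean reagent.

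I recommend initialising carbon from unwashed fractions and deferring the ratios until that check is done.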